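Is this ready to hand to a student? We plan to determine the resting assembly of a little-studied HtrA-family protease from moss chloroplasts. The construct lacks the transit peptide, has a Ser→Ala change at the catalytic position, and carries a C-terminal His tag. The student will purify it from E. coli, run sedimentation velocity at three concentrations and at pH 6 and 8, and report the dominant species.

The centrifuge work is sensible, but every cell will contain the same deliberately inactivated protein. Varying the conditions cannot expose an effect of something that all the samples share, and abolishing an enzyme's activity sometimes changes more than its activity.

Here the shared factor is the alanine. In one bacterial relative, it shifts the purified ectodomain from monomer to mostly hexamer. That might involve trapped peptides or an altered protein, and since nobody knows which, removing ligands is not a sufficient control. I can only suspect the same in moss, where a real oligomer is quite plausible, but your student could report too many subunits and have no way to tell.

Add a wild-type construct with the same ends and tag, and purify both natively, keeping all peaks. See whether self-digestion actually occurs, because some HtrAs remain whole without inactivation. Test β-casein cleavage, starting at 10 µM each, and run gels before and after centrifugation. Sediment the pair at matched concentrations and pH, with no subunit count assumed, and base the assignment on intact, active, substrate-free wild type. If that protein won't survive, have the student mark the mutant's result as provisional.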